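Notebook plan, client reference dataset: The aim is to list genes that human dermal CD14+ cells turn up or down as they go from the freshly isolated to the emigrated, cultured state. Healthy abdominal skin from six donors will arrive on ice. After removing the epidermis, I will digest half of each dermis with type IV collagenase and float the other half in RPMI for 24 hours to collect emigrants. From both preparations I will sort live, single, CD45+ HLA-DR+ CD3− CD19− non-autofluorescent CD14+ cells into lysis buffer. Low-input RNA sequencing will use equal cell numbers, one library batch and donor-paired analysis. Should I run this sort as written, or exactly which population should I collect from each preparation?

I want to read each expression difference as a change within one kind of cell, so both tubes need to contain the same kind. Digestion releases cells whether or not they can move, whereas floating collects only those that leave. An identical gate therefore does not guarantee an identical population.

Excluding autofluorescent cells removes most resident macrophages, but what remains under CD14 is still mixed. I expect CD1c-negative, macrophage-like monocyte-derived cells alongside CD1c-positive, CD11c-positive cells with more dendritic character. The latter seem likelier to emigrate efficiently, though labs report mixed results on this. If so, macrophage genes would appear to switch off and dendritic genes to switch on even if no cell changed its expression. Donor pairing would only make that bias look more convincing, since it would recur in every donor, and equal cell numbers and one library batch would not touch it.

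Can I narrow the gate without creating a worse problem? Type IV collagenase is relatively gentle on surface markers, so CD1c and CD11c should remain usable in the digest. Culture can shift CD14 and CD1c, which means matching phenotypes will not prove shared ancestry, but that is a smaller uncertainty than knowingly pooling subsets with different mobility. I will recover fewer cells, though abdominal skin and low-input libraries should accommodate that.

The response to a day in RPMI is part of the state the client asked about, so I need not control it away. Warm digestion is different, because it can induce immediate-early and heat-shock transcripts in my supposed baseline. That affects a recognisable set of genes and does not justify abandoning the comparison.

I will change the sort and collect CD14+ CD1c+ CD11c+ cells from both preparations, keeping all the existing upstream gates and labelling the dataset as that subset. I am fairly confident this reduces the risk of mistaking selective emigration for gene regulation, although I have not shown that bias in these samples. I will flag digestion-responsive stress genes in the final list.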